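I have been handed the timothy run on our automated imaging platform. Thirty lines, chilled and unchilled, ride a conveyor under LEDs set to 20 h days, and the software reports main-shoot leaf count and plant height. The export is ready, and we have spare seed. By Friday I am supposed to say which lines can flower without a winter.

My first thought is to look for fewer final leaves after chilling, as in wheat, but timothy often keeps the same count even when cold speeds heading greatly or is essential for it. Flat counts will have to go down as "undetermined". Height won't rescue me, since stems can extend with a vegetative apex.

I could find heads in the images, but those lamps worry me. A northern line can head unchilled at 20 h and still need cold at 16 h. Friday's answer can cover only 20 h.

So I need another run. I'll chill vegetative plants in short days at 4–6 °C for 0, 2, 10, 12 and 15 weeks, with northern and southern checks, and load everything together at 15–20 °C and 16 h. For about 100 days I'll log heading dates and failures. I'll sort main and side tillers separately into vegetative, elongating and generative, dissecting doubtful ones.

Heading only after chilling means cold-requiring, earlier or fuller heading means facultative, and no change means unresponsive. Each label gets its daylength and stays provisional until I repeat the run.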